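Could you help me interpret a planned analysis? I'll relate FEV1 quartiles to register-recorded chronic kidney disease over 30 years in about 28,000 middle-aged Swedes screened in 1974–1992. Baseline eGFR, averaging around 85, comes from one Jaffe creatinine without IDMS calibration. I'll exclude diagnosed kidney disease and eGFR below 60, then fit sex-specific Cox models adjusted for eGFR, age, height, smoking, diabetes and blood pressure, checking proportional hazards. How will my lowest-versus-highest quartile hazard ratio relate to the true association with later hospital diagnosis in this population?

The main question is whether the older creatinine assay admits enough people with existing kidney disease to distort the comparison. Uncalibrated Jaffe methods generally read somewhat high, which lowers eGFR in modern equations and makes your exclusion stricter. That offset applies across FEV1 quartiles and largely preserves people's ranking, so adjustment for eGFR still works.

A single measurement will misclassify some people near 60. However, in a middle-aged screening population averaging 85, few will have substantial undiagnosed impairment, and you also remove diagnosed cases. To shift the hazard ratio appreciably, those missed would have to cluster in one FEV1 quartile and supply a sizeable share of the diagnoses accumulated over 30 years. That is unlikely here.

Your lowest-versus-highest quartile hazard ratio should therefore be a good estimate of the true adjusted association with later hospital-diagnosed chronic kidney disease in each sex, within the uncertainty shown by its confidence interval.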